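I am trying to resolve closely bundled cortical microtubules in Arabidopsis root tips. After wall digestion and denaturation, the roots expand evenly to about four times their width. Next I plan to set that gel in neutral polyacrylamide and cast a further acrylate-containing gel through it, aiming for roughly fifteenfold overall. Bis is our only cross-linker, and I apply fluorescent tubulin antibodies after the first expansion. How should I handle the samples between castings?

Give them a radical bath at both transitions. A set bis gel still has unreacted vinyl groups hanging from its chains, and the next polymerization can attach to them. The resulting ties are expected to limit how freely the networks rearrange, which could reduce expansion or warp your bundles. Extra rinses cannot help, because the groups are covalently bound.

Rock the expanded first gel for 2.5 hours at 37 °C in water containing only 0.2% ammonium persulfate and 0.2% TEMED. Remove the initiator with 30 minutes in water at 37 °C and another 30 at room temperature. Then apply your antibodies, reswell and cast the neutral gel, which prevents the last monomer solution from roughly halving the sample's width. Repeat the bath and washes before the final casting, checking that the tubulin signal survives.

Uncleaved gels can reach your target without this treatment, so measure what it adds. Leave some roots untreated, align each root's images from before and after expansion, and compare enlargement, warping and filament continuity.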